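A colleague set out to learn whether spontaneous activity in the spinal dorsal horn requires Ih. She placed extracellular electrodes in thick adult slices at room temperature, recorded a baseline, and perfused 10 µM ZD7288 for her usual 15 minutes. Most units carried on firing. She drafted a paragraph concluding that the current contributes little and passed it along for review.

The detail that stands out is the pairing of a 15-minute application with thick, cool tissue. That duration may suit thin, warm slices, but here nearly complete block can require 70–90 minutes. Slow penetration probably contributes, however fast the bath turns over. She probably counted spikes while considerable Ih remained, so her surviving units cannot yet be called resistant.

Ideally, she should let the current determine the exposure. This means voltage-clamping a few neurons at her usual depth, temperature and flow, and delivering 1.5-second steps from about −60 to −130 mV throughout wash-in. Ih is the steady-state current minus the instantaneous current, and fractional block is 1 − I(t)/I(baseline). She should choose a time when this curve flattens near completion. A flat firing rate will not serve, because firing can persist through partial block.

Failing that, she should use the following schedule, bearing in mind that its timing has limited support.

1. Collect a stable baseline for the first 10 minutes.
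2. Perfuse 5 µM NBQX and 20 µM picrotoxin from minute 10 onward, and use minutes 35–40 as control. Most irregular units rely on synaptic input, whose loss could otherwise pass for a direct effect.
3. Include 10 µM ZD7288 from minute 40 to minute 130.
4. Measure firing over minutes 125–130, scoring units at or below 20% of control as inhibited.
5. Report regular units separately. Their interval standard deviation divided by the mean is below 0.5, with intervals taken between burst onsets for bursting cells.
6. Make equally long vehicle recordings to reveal rundown, and inspect waveforms for lost units.

Silencing would then support dependence on Ih, although it would fall short of proof, since long applications can also alter other channels and transmitter release. Her paragraph should wait for the longer recordings.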